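Scraping and freezing a mouse's intestinal lining is intended to preserve its proteins quickly. Yet one of them, the nutrient transporter LAT4, can emerge too damaged to measure, probably because scraping breaks cells open among the gut's digestive enzymes.

Mercury is added to sediment samples for a similar purpose, to halt respiration until it can be measured. For unexplained reasons it sometimes fails, and carbon dioxide accumulates in storage. Both readings then reflect events after sampling.

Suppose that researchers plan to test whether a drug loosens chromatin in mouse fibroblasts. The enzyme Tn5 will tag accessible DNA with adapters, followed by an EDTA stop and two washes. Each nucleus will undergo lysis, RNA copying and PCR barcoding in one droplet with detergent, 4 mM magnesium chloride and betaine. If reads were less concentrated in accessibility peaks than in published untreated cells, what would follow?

Here too, processing continues past a presumed stopping point, allowing survivors to rewrite the evidence. The counterparts of gut enzymes and sediment microbes are probably lingering Tn5, which can cut released DNA, and free adapters, which can prime unwanted copying. Compared with 2 mM magnesium, 4 mM recovers more RNA but scatters more reads outside peaks. An inactive drug could thus appear to open chromatin.

The researchers should run treated and untreated cells together, keeping 4 mM but including two safeguards in every droplet: 1 µM unamplifiable decoy DNA to absorb Tn5, and 0.5 µM of an adapter-complementary strand, blocked at its 3′ end to prevent extension. These return the fraction in peaks to near the 2 mM level while keeping the extra RNA.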